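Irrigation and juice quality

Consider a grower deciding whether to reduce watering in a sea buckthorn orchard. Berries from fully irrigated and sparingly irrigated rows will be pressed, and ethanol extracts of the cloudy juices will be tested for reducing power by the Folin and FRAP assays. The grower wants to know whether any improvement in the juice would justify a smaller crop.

Analysts customarily clarify extracts before adding reagents, but in this juice that lowers both readings compared with filtering afterwards, by roughly a fifth to a third for Folin. Nylon filtration and high-speed centrifugation both have this effect. Because the gap varies between samples, it could distort the apparent benefit of watering less. Instead, complete each reaction on uncleared extract and filter through 0.22 μm Nylon 66 just before measurement, treating standards and blanks likewise. The absolute accuracy of these higher readings remains open, but they are the ones to weigh against yield when advising this grower.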